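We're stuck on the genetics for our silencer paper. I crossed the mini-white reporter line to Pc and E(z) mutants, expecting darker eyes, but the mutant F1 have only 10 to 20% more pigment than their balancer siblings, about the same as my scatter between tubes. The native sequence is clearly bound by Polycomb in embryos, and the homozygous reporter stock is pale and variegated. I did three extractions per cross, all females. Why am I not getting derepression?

My best bet is that the cross removed most of the silencing you wanted to relieve. Your pale, variegated stock is homozygous, but the F1 carry one unpaired copy of the reporter. If silencing is largely pairing-sensitive, they have little left to lose.

Check by crossing the reporter to your plain white mutant stock and comparing heterozygous and homozygous females of the same age. Darker or more evenly colored hets support this. Paler hets don't exclude it, since mini-white alone can give far more than twice the pigment in homozygotes at some sites. If you have an empty reporter at the same site, divide your line's heterozygote/homozygote pigment ratio by the empty reporter's. A score clearly above one indicates pairing-sensitive silencing.

Either way, repeat the mutant test with the reporter homozygous. Pc and E(z) are both on chromosome 3, so with a reporter on 2 you can use a double balancer stock to build flies homozygous for the reporter and heterozygous for the mutation. A reporter on 3 needs recombining onto each mutant chromosome first.

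If the hets are still strongly silenced, the next possibility is that one good gene copy is enough. PRE reporters differ in which Polycomb group mutations they respond to, and E(z) heterozygotes often have weak effects. Confirm that your alleles are strong and still present (extra sex combs in males are a handy check for Pc), then try ph, Psc, Scm or pho. The stronger fallback is eye-specific RNAi or mutant eye clones, but watch for mini-white markers on those transgenes, which would swamp your readout.

The balancer siblings may also be a poor baseline, since balancers can carry their own modifiers of eye color. Outcross the mutants and compare against a matched control without balancers. Use five or six tubes from independent vials at 25°C, match ages, and take photographs, because extracts can hide changes in variegation.

I wouldn't report the present 10 to 20% as derepression. If the homozygous reporter also fails to respond, do Pc or H3K27me3 ChIP with transgene-specific primers and examine an empty reporter at the same site, if available. Binding at the native locus in embryos doesn't establish recruitment to your insert in the eye, and the insertion site itself could be causing the variegation.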